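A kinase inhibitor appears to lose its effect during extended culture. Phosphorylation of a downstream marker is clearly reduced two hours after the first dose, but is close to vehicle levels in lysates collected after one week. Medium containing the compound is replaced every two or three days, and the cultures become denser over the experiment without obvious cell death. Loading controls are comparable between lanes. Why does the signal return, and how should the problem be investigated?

Most likely, inhibition wears off between feeds, since a sample taken two hours after dosing captures the peak effect. To test this, collect day 7 cultures just before feeding and two hours after adding fresh inhibitor, each with a matched vehicle control. Add the drug to the existing medium, because fresh serum can itself stimulate signalling.

1. If redosing restores suppression, the compound is probably degrading or being cleared by the growing cell population. Confirm by testing whether spent medium still inhibits previously untreated cells. Replace medium daily, increase its volume or seed fewer cells, and dilute drug freshly each time.

2. If redosing fails, the cells may have adapted through increased upstream signalling or another kinase acting on the marker. Check a direct substrate of the target if you can. With a p38 inhibitor, for example, loss of the upper, activated band on a total MK2 blot indicates that the drug is working even if phospho-HSP27 persists, so more drug isn't needed. Compare dose responses on days 0 and 7, and blot for total marker protein, which can rise despite equal loading. Suppression by a higher, still selective dose or an unrelated inhibitor of the same kinase suggests that the target is still responsible. Failure of both suggests a bypass.

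3. If week-old vehicle cultures also resist their first dose, suspect density or culture age, and seed more sparsely. Include fresh, sparse cells to confirm that the stock still works.

If inhibition of the kinase itself cannot be maintained at a selective dose, shorten the treatment or deplete the kinase genetically.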